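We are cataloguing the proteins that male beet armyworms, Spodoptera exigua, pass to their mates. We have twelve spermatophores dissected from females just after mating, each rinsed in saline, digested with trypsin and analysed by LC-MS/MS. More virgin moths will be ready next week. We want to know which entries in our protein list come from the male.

Each dissected sample contains male material plus whatever female material survives rinsing. Subtracting female proteins would also delete those both sexes make, so her contribution must be reduced at collection. This is possible because a male, once started, finishes his spermatophore without her.

Therefore, let virgins couple for five minutes, gently remove the female, and collect the spermatophore from the living male once complete. Cleavage still occurs, implicating his own proteases, so snap-freeze promptly and extract with protease inhibitors. Since purity is inferred, check against dissected spermatophores and both sexes' virgin tracts.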